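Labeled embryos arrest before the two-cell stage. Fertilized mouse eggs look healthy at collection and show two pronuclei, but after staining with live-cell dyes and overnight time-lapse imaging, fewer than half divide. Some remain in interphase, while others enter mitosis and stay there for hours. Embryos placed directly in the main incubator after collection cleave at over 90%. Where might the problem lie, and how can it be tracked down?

The likeliest cause is light damage, compounded by the DNA dye, which can trigger both interphase and mitotic arrest. Next come poor stage conditions and toxicity from the dyes alone.

Split one collection four ways: unstained and stained in the incubator, and stained with and without illumination on the stage, in well-separated drops.

If only illuminated embryos arrest, lower the power, image every 10 to 15 minutes with fewer planes, and avoid 405 nm. If both stage groups fail, check for 37°C in the drop, 5% CO₂ and full oil cover. If stained incubator embryos fail, dilute each dye fivefold, test them separately, omit any verapamil and keep DMSO at or below 0.1%.

Should staining remain harmful, inject H2B-mCherry mRNA, or use brightfield if cleavage timing is enough.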